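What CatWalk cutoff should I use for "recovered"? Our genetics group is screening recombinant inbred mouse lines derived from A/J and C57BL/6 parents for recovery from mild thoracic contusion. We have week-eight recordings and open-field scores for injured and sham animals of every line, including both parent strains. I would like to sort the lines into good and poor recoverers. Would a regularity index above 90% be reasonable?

A shared regularity cutoff is the usual approach, but it confuses inherited gait with injury. Uninjured A/J mice sit near 50% and place their paws abnormally, so they would fail without any lesion. Simply subtracting sham values can mislead too. Mild contusion may barely move those measures in A/J, making a poorly recovering strain look fully recovered. Some of your lines may inherit that problem.

Inspect each line's shams first. Where they already step irregularly, look at paw support, calculated as 100 × time on a paw combination / total analyzed time. For the A/J parent, lead with girdle support (only the forepaw pair or only the hindpaw pair down), followed by four-paw support. For C57BL/6, consider print position and hindpaw base of support.

Use the mean of three or more unbroken runs per animal, test two-sided against same-line shams, and check the effect of adjusting for speed.

These choices have thin support even in the parents, so validate them in each line. Don't label a line recovered while its open-field deficit persists.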